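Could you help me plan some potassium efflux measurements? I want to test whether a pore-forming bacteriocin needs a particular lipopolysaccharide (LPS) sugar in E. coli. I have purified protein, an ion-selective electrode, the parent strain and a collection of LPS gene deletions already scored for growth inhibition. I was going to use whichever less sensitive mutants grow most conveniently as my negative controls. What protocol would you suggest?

The choice of controls matters most. Deleting a transferase prevents attachment of its sugar, but deleting a precursor supplier can leave some receptor. A cell has about a million LPS molecules, so a small remainder could far outnumber your dose. With colicin N, ΔgalU releases potassium almost like the parent, whereas ΔwaaG does not respond, although both look partly sensitive by growth. Growth can also hide a contribution, since ΔwaaQ looks sensitive but gives reduced efflux.

1. Sort your genes into backbone transferases, branch modifiers and precursor suppliers.
2. Take negative controls from transferases acting at or before the sugar, preferably ones resistant by both growth and efflux. For colicin N, ΔwaaF is safest and ΔwaaG suits short runs. Treat supply and branch mutants as possible responders.
3. Pilot every strain on the electrode at your intended dose and duration. Moles needed equal molecules per cell multiplied by cell number and divided by Avogadro's number. For 100 molecules per cell and five billion cells, add 0.83 pmol.
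4. Suspend about five billion washed, mid-log cells in 6 ml at 37°C. Avoid high salt, because 300 mM NaCl prevents colicin N binding to LPS in vitro.
5. Allow about five minutes for potassium reaccumulation. Add bacteriocin a minute after the baseline stabilises, and record every five seconds for about seven minutes. Record untreated cells too.
6. Zero traces at addition, subtract untreated drift, and divide each mutant's corrected initial slope by the parent's. Use at least three independent runs, and call a strain a non-responder only if it matches its untreated control.
7. If a supposedly receptor-free mutant responds, compare it with the matching transferase deletion and examine its LPS before calling the sugar dispensable.

These rankings rest on one colicin at a low dose in K-12, and not every supply mutant need be leaky, so let your pilot decide. A flat trace also does not guarantee normal growth afterwards.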